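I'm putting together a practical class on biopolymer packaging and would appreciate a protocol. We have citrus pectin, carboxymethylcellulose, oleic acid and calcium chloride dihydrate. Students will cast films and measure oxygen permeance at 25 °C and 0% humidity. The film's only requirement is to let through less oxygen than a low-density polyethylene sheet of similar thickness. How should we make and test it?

The choice of calcium salt becomes important when you need a better dry oxygen barrier than chloride can provide. Equimolar propionate or acetate gives lower permeance, and because results differ among labs, you would confirm that against chloride films.

Your target, though, is low-density polyethylene. Chloride-crosslinked pectin already beats it in dry conditions by roughly a thousandfold, so a further improvement could not change your students' answer. Use the salt you have, as follows.

1. Have each group disperse 3.0 g pectin, 0.90 g carboxymethylcellulose and 0.30 g oleic acid in 75 mL water, and warm the mixture to 75 °C.
2. In a second beaker, dissolve 279 mg calcium chloride dihydrate in 25 mL water. That provides 1.9 mmol of calcium. Tell students not to be generous, as extra calcium can make the film crack.
3. Pour the salt solution into the hot mixture with strong stirring. Keep it stirring for 30 minutes and then leave it to cool.
4. Draw the liquid across a level plate with a 1.2 mm blade gap. Dry it in a 40 °C oven for 18 hours, which means booking a second session for the measurements.
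5. Peel off the films and hold them up to the light. Discard pieces with pinholes or cracks, and measure the thickness of the rest in several places.
6. Measure several independently cast films and the polyethylene under the same dry conditions at 25 °C, checking the seal each time.
7. Multiply each permeance by its sample's thickness and compare the two materials. If a pectin film reads below the instrument's range, report that limit as an upper bound.

If a group finds that its pectin passes as much oxygen as the polyethylene, have them look for a tear or a poor seal and mount a fresh piece. There is no need to order another salt, so run the class with calcium chloride.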